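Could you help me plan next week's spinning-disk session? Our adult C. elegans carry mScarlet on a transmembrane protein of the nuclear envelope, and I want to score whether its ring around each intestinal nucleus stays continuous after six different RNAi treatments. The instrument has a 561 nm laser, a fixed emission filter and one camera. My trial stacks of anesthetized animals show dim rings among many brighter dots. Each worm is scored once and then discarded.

Heat-fix the worms first. The dots are probably autofluorescent gut granules, which longer camera exposures would only brighten. Rinse without anesthetic, add about 1 ml of 95°C water, and cool promptly, piloting a few seconds to a minute. This nearly abolishes granule fluorescence at 561 nm, and proteins anchored in the nuclear membrane generally hold their brightness and position. Reporters inside the nucleus fare badly, so avoid relying on one as a counterstain. Support comes from small image sets, so compare fixed and live rings at identical settings before scoring, with untagged worms to confirm that the dots disappear.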